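Lipid-binding fluorescent proteins are used to map a cell's membranes. When a high-affinity one is strongly expressed in Toxoplasma, however, secretory vesicles pile up into a spot easily mistaken for the Golgi, probably because the probe monopolises its lipid. The parasites multiply as usual.

Tissue markers in nematodes are meant just to identify cells. Yet some nearly cure a mutant that makes adult skin ridges too soon, possibly because their many promoter copies capture a needed factor. One label invents a feature and the other conceals one, and neither announces itself through sickness. We ask users to read their own bookings with this in mind.

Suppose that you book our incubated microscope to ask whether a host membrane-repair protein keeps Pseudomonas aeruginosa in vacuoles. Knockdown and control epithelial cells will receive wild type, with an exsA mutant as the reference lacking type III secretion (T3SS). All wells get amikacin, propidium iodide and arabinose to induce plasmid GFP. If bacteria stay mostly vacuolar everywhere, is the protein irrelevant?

Every well reports on labelled organisms, so none reveals what labelling has changed. As with the worm marker, the danger is a missing phenotype, and viable counts reassure no more than parasite growth does. Arabinose induction can reduce secretion and cytoplasmic spread, leaving wild type looking like the null mutant. The mechanism is unknown, so promoter competition cannot be assumed, and less arabinose is not an established cure. You might dismiss a host defence that was scarcely challenged.

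We recommend a T3SS-promoter GFP reporter for wild type in both host conditions. Add 1% arabinose only to the mutant's wells, 30 to 45 minutes after amikacin. Book a pilot comparing wild-type spread under the two labels. The reporter omits T3SS-off bacteria, so if you need the full vacuolar count, prepare parallel fixed wells for inside/outside antibody staining.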